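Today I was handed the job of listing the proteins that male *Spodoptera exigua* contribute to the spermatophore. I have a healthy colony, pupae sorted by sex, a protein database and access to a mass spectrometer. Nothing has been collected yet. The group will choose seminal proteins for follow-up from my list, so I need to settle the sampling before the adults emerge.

The standard route is to dissect mated females, but that gives me a spermatophore bathed in her secretions, and washing may not clear them. Striking out everything found in virgin females would cost me real male proteins that she also makes.

My instinct says that stopping a mating early would leave half a spermatophore. For this species, that instinct is wrong, because he carries on and completes it without her. I will pair virgins after lights-off, allow five minutes of coupling, gently take her away and leave him in a clean pot. When he has finished, I will lift it off with clean forceps.

I have no established completion time or success rate, so a few practice pairs come first. I will note when growth stops, compare bulb, neck and filling with fresh natural specimens, and discard anything partial.

His own proteases can apparently still act, so I need prompt snap-freezing and inhibitors at extraction. Equivalence across the proteome is untested, so I will also run natural spermatophores and virgin tracts from each sex.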